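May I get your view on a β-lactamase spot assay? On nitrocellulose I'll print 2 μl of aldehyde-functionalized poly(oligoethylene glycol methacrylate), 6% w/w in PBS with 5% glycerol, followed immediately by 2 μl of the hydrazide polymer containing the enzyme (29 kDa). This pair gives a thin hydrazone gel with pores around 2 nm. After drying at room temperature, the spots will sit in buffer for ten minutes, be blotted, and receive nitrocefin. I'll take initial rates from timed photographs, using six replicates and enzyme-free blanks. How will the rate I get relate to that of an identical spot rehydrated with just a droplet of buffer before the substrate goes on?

The difference between these spots comes down to what ten minutes in buffer can remove, so I first ask whether the enzyme washes out. A free protein could diffuse out of a thin water layer well within that time. But a folded 29 kDa protein is roughly 4 to 5 nm across, about twice the stated pore size, so it should be largely immobilized. Its lysines can also form reversible imines with the aldehyde polymer, and nitrocellulose binds protein that reaches it. For the soak to cut the rate substantially, much of the enzyme would have to lie outside the network or in large defects. That seems unlikely when it is premixed with one precursor, hydrazone gelation is quick, and drying concentrates the polymers further. The cross-links should also hold for ten minutes near neutral pH. I would allow for a small loss from the surface.

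Then I wonder whether the two spots differ in hydration. The soak removes glycerol and dried salts and swells the gel fully, whereas a droplet leaves those solutes in place. However, the printed glycerol amounts to only about 0.1 to 0.2 μl, so a droplet of several microliters dilutes it to a few percent, and such a thin layer rehydrates quickly. Nitrocefin, at about 500 Da, can enter the mesh in either case. Any diffusion limit should be similar in both, although it would also make the rates less sensitive to a small loss of enzyme.

I expect the soaked spot to give nearly the same initial rate as the droplet-rehydrated one, perhaps slightly lower, with roughly 90% or more as my estimate. The signal should come mainly from entrapped enzyme. I would blot both spots alike before adding substrate, so that leftover droplet does not dilute the nitrocefin in just one of them.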